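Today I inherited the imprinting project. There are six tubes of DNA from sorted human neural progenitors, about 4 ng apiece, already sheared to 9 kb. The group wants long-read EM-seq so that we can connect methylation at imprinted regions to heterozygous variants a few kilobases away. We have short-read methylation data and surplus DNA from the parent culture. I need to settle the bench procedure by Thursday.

What I need is many different molecules that each span a variant and its CpGs. Four nanograms is only about 600 cells' worth, and a strand counts only if it stays whole from adapter to adapter. Where might I lose them?

The denaturation before APOBEC stands out. By habit I would use 20% formamide at 85 °C, and I would get a library, but a 9 kb strand is a large target for heat damage. More PCR would merely recopy the survivors.

I can let the solvent do more of the melting. At roughly 0.6 °C per percentage point, going from 20% to 67% formamide lowers the melting temperature by nearly 30 °C. That easily pays for dropping to 80 °C.

So, after ligation and TET2/BGT protection, I will elute the beads in 6.6 µL. I must mark that on my sheet. If I overshoot, I will concentrate everything, since taking an aliquot throws molecules away. Next I add 13.4 µL formamide, give it 10 minutes at 80 °C, and chill it immediately.

Must the formamide come out? No, it falls to 13.4% in the 100 µL deamination, and APOBEC copes with that. The reagents go into the same tube. Afterwards I will purify, amplify with KOD One because it reads long uracil-containing templates, and clear short products with 0.85 volumes of ProNex beads.

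I will look for an N50 near 5 kb, check conversion on an unmethylated control added at the start, and compare with our short-read calls.

Heat breakage is only the likely explanation, and these settings are not a proven optimum. I will therefore try both denaturations on the surplus DNA first, keeping cycle numbers equal, and judge duplicates and CpG coverage after downsampling to the same depth.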